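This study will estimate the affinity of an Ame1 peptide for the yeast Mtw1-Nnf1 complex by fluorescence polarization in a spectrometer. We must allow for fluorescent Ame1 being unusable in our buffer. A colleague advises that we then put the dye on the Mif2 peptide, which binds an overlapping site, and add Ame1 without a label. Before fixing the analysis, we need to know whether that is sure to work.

Yes, the substitution is established for this pair and instrument type, and it yields an approximate affinity. Without it, an insoluble tracer would give no reliable curve, and a weak one would demand much more protein. We will titrate 0 to 4 µM complex, with its site exposed, into 0.1 µM labeled Mif2. For a dissociation constant near 0.4 µM, we will use 0.4 µM complex and add 0 to 40 µM unlabeled Ame1. Provided Ame1 lowers polarization sigmoidally and a nonbinder does not, we will fit a competition model and retain Ame1 as the positive control.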